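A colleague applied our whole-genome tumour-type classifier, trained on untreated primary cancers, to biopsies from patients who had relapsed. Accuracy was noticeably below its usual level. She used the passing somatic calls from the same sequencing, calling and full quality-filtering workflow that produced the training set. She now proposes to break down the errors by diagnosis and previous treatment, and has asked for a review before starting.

Her proposal is sound. When a classifier collapses on unfiltered calls, one recurring, context-specific false substitution can cause most of the loss, and it is worth hunting for that first. Here, however, the inputs went through the same workflow and full filtering as the training data. There are no failed calls left to remove, and no gap between raw and filtered inputs to explain. Differences between the cohorts are the sensible place to look. She should go ahead, tabulating errors by diagnosis and then comparing treatment groups within each diagnosis.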